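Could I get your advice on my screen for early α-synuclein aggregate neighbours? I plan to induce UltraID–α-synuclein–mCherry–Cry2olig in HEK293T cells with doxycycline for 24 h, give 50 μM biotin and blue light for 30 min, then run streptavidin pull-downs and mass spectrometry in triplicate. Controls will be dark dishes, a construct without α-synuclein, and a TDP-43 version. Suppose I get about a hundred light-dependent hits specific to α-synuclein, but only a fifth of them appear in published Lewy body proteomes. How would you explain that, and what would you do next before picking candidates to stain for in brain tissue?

I'd start with what each list measures. Yours records proteins within roughly ten nanometres of the ligase during half an hour of forced clustering in a kidney-derived line. Lewy body proteomes record whatever remains in, or co-purifies with, neuronal inclusions built over years. Transient partners can disappear from those, late arrivals will be missing from yours, and many neuronal proteins are barely expressed in HEK293T cells.

So a fifth doesn't worry me, though whether it beats chance depends on the background. If 5% of the proteins you could detect are on those lists, it is fourfold enrichment, whereas at 20% it is none.

Could the rest just be responding to light or Cry2olig? Your controls deal with most of that, provided expression and clustering are comparable. They can't establish that light-driven clusters resemble early disease aggregates, so absence from Lewy bodies doesn't itself make a protein an early partner.

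I'd therefore read the modest overlap as expected from differences in stage, cell type and method. Next, test it against your detected background, and rank hits by effect size, reproducibility and expression in vulnerable neurons. Check the best ten or so in neurons seeded with α-synuclein fibrils, without Cry2olig, over a time course. Then take those that hold up, both shared and new, into tissue with validated antibodies and a phospho-S129 co-stain, including early-stage cases and matched controls.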